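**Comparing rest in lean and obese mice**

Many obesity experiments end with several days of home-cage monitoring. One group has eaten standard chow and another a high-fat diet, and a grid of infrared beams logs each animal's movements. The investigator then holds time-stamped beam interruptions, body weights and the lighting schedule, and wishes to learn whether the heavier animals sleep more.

This question requires EEG/EMG recording. The familiar substitute, scoring 40 seconds or more without an interruption as sleep, serves well in healthy lean mice. Applied across lean and obese groups, however, it can make them look alike even though the obese animals sleep one to two hours longer per day. Intuition predicts that sedentary animals would have their excess sleep exaggerated, so the false null is easily believed. Thresholds of 20, 30 and 50 seconds do not repair it.

Present beam data as locomotor activity, summarized for each animal by light phase and two-hour interval, and state that they cannot settle whether sleep differs. Movement and sleep can diverge biologically: soon after starting a fatty diet, a mouse may sleep like an obese animal while remaining far more active.

The evidence is limited to male C57BL/6J mice and supplies no correction factor. Check any proposed substitute against simultaneous EEG in every group and phase. Each animal's bias is proxy sleep minus EEG sleep. Mean obese bias minus mean lean bias must be small beside the expected effect.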